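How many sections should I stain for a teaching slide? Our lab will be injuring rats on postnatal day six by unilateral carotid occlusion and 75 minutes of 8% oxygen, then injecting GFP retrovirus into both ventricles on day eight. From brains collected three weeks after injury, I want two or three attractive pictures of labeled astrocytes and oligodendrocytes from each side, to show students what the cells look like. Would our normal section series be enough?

Yes, the normal series should do nicely.

Sampling needs more thought when someone uses this preparation to compare cell numbers or fate proportions. The injured hemisphere contains fewer labeled cells than the opposite one, so equal amounts of tissue give unequal samples, and a higher percentage need not mean more cells. For that job, you would measure the injured-to-contralateral ratio and try scaling up the injured tissue by its inverse.

You only want a few pictures of what the cells look like. The injured side still contains labeled astrocytes and oligodendrocytes, and nothing on your slide depends on how common they are. A counting pilot or additional pups would add nothing to it.

Stain for GFP together with GFAP for astrocytes or GST-pi for oligodendrocytes. Scan the white matter for well-separated cells with clear marker staining, and take a short confocal stack to confirm that both signals belong to the same cell. Caption the images as selected examples, giving the side and marker, and go ahead with your usual series.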